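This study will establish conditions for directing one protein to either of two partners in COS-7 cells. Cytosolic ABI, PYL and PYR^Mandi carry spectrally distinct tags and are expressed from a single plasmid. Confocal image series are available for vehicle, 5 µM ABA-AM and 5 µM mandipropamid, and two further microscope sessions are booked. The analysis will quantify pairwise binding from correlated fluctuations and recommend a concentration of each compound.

We will quantify ABI binding to both receptors under every treatment, because scoring only intended pairs would hide the engineered receptor's residual ABA response. We expect 5 µM ABA-AM to engage PYR^Mandi weakly despite PYL competition, and mandipropamid to leave PYL binding undetectable.

The remaining sessions will cover descending ABA-AM concentrations, including 200 nM. We will accept a dose giving clear PYL binding and under 10% PYR^Mandi binding, scaled between same-day unlinked and tandem controls. Because support for 200 nM is limited, we will verify it with all three proteins present.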